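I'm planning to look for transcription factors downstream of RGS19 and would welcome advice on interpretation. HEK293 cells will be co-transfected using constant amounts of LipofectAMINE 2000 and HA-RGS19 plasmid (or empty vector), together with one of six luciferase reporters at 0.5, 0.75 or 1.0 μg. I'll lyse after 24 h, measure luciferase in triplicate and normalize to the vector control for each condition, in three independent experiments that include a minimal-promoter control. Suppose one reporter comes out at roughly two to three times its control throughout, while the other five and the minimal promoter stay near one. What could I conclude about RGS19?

Luciferase output reflects DNA delivery and general expression capacity as well as response-element activity. Without a co-transfected reference reporter, a difference in uptake or cell number between RGS19 and vector wells could mimic activation. However, it would have to be two- to threefold, recur across experiments, and spare five reporters and the minimal promoter. Provided those read above background, this is implausible.

Raising reporter DNA at constant LipofectAMINE also changes the lipid-to-DNA ratio, and possibly transfection efficiency. Each dose has its own matched vector control, though, so this largely cancels, and the persistence of the effect at all three doses argues against such an artifact.

The supported conclusion is that RGS19 overexpression selectively stimulates that reporter in HEK293 cells, making the factor or factor family recognizing its element a good candidate downstream effector. The link may well be indirect, since 24 hours allows secondary signaling, and the result does not establish a requirement for GAP activity or a role for endogenous RGS19. The other five pathways show no response under these basal conditions, although RGS19 could still modulate them during receptor stimulation. Mutating the response element and knocking down the candidate factor would confirm its identity, while a GAP-deficient RGS19 would begin to address mechanism.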